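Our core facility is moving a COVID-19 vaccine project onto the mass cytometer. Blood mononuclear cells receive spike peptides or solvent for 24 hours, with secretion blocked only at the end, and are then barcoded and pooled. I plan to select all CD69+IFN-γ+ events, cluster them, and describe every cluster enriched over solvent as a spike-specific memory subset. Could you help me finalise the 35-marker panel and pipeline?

Define conventional T cells before you select responders. A day is long enough for IFN-γ from peptide-specific cells to activate NK, γδ and mucosal-associated invariant T (MAIT) cells. This happens in the culture well, whichever instrument reads it. These cells could dominate your clustering, and since they are CD69+ and enriched over solvent, your rule would label them spike-specific memory.

Include CD3, TCRγδ, Vα7.2 and CD161 in the panel. After debarcoding, retain live, single CD3+ events, and set aside those that are TCRγδ+ or Vα7.2+CD161-high. Separate the rest into CD4 and CD8, and then pick the IFN-γ+ cells for clustering. Express frequencies against these conventional parents, subtracting solvent samples processed the same way. You can report the other lineages separately as bystander activation.

Verify that MAIT proportions agree between paired wells, because cells that dim their markers could reappear as a novel CD8 cluster. If the culture protocol is still open, harvesting at about eight hours should largely prevent the bystander signal.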